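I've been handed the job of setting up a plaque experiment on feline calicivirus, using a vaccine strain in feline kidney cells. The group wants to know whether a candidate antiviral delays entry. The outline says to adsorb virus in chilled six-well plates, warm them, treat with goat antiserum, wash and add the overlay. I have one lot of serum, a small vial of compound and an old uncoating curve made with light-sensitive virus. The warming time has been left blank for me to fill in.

The old curve was stopped with light, whereas my experiment will be stopped with antibody. I am tempted to pick something shorter than the uncoating half-time, since particles must get inside before they uncoat. But the measured times need not follow that order. Astrovirus 1 can take roughly two hours to half-escape serum, and about one with a monoclonal, while its genome release is halfway done sooner than either. Nor can I just assume a long wait, because metapneumovirus can get past halfway in ten minutes or so. Neither gives me a conversion factor for calicivirus. Too early, I will have hardly any control plaques, and too late, delayed virus will have caught up.

So I need my own curve.

1. I will settle the serum dilution, exposure time and temperature, and recalibrate if I alter any of them or change lots.
2. I will treat bound virus with serum before any warming. More than a few plaques would send me back to check neutralizing strength and whether the plates stayed cold.
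3. Using vehicle only, I will warm for 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes, pairing each well with one handled identically without antibody.
4. For each pair, I will divide the antibody-treated plaque count by the untreated count.
5. If five minutes is already above 0.5, I will repeat with shorter intervals. If counts are still growing at four hours, I will extend the series. Then I will interpolate the 0.5 crossing and write that in the blank.
6. I will compare compound and vehicle at that time, each against its own antibody-free wells. A smaller surviving fraction with compound would suggest slower entry.
7. If enough compound remains, I will measure its fold change in half-time with both the serum and light assays, and see whether they agree. I won't subtract one assay's half-time from the other's.

I will report the value as half-escape under these conditions. A true uptake time would need a chemical or biochemical way of inactivating surface virus that does not involve antibody.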